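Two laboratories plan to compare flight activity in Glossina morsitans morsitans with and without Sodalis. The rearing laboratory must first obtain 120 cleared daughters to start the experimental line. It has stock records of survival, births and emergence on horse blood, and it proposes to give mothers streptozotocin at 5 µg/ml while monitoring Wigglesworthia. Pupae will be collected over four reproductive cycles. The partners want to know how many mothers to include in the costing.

The costing follows from the one larva a mother can deposit each cycle. Let L be total larvae per starting mother, e the fraction emerging and q the fraction cleared. About half are female, so M mothers supply MLeq/2 suitable daughters. Setting this equal to 120 gives M = 240/(Leq).

Stock records might suggest that L approaches four, making the minimum about 60 mothers. Yet 5 µg/ml lies within the 2.5–20 µg/ml range that atrophies ovaries and permits no births beyond the first cycle. L is then at most one, and the minimum becomes 240 before any losses. Monitoring Wigglesworthia would give no warning, because its density holds steady.

To recover the later cycles, feed 0.5 µg/ml in every meal from emergence onwards. Mothers remain fecund and can still produce Sodalis-free daughters. As the supporting evidence is slim, run a small cage beside untreated controls before fixing the budget. Count larvae through all four cycles for L, record emergence for e, and screen offspring by qPCR and culture for q. Substitute those values and round M upwards.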